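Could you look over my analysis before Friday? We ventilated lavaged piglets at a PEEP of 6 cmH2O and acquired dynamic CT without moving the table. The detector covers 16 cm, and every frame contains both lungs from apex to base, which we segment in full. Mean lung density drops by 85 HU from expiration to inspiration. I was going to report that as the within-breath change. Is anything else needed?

Report the 85 HU fall as it stands. Trouble arises with a thin fixed slice above a pig's diaphragm, where inspiration brings in denser tissue from nearer the hila and masks some of the fall. Labs disagree about that gradient, so measure it if you ever analyse single slices.

Your frames contain the entire lungs, so the same tissue is measured however far it slides. Check the segmentations as usual, subtract expiratory from inspiratory mean density, and average over each animal's breaths. There is no reason to add a motion correction or call the result conservative.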